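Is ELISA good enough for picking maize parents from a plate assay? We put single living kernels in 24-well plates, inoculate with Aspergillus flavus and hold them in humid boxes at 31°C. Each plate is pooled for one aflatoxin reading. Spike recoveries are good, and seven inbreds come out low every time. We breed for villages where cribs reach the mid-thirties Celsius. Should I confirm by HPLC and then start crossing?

A validated ELISA is adequate. HPLC would only confirm what happened at 31°C, and your bigger uncertainty is what happens in those cribs. Whether it sits in a well or a flask, a kernel that resists at 31°C may turn fully susceptible at 35°C, where A. flavus still makes abundant toxin. How many inbreds behave this way is unknown, so spend the money on testing yours.

Divide each seed lot, including resistant and susceptible checks, between simultaneous 31°C and 35°C incubations. Use at least three plates per inbred per temperature, and do the whole thing twice. Match the isolate, timing and kernel moisture, watching that the warmer wells do not dry out. Include plates of killed kernels to show that the fungus performs in both boxes, and score sporulation too.

Analyse log toxin for inbred, temperature and their interaction. Checks should differ at 31°C, but keep the hot data if they merge. Prefer inbreds with the lowest worst-temperature mean, then follow up with nicked kernels and field plots.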